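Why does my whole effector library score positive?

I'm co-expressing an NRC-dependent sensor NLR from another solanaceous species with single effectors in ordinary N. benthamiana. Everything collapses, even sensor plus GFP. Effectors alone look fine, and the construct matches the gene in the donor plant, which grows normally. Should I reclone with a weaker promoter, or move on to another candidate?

Best answer: Check the helper pairing before doing either. Your sensor may be setting off N. benthamiana's endogenous NRCs with no effector involved. That can happen with real resistance genes, and lower expression does not always cure it.

Get nrc2/3/4 knockout seed and grow it beside wild type. Meanwhile, put your donor's NRCs and the N. benthamiana equivalents behind 35S.

Infiltrate just the sensor into both lines. If the knockout dies too, these helpers aren't the whole explanation. If only wild type dies, they are implicated, and you should work in the knockout from now on. Mixing a donor NRC into wild-type infiltrations won't get rid of them.

The step that matters most is picking the replacement. Try each helper in the knockout, both alone and with your sensor, and keep a donor NRC that kills in neither case. Donor NRC2 is the first choice for an NRC2-dependent sensor, but even a donor helper can give background death. Make sure your choice is active by pairing it with a known compatible sensor and effector.

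Then rerun the screen with three components per spot: your sensor, that helper and one effector. An OD600 of 0.2 and scoring at three days are good starting conditions. Include sensor plus helper without effector, which should survive, and the known pair plus helper, which should collapse. Hits should give nothing when retested with an unrelated sensor and the same helper.

If your donor takes agroinfiltration, save work by first shortlisting effectors that kill resistant but not susceptible accessions. You could also co-express sensor and effector directly in a susceptible accession.

This fix rests on very few sensors and on shortlisted effectors, so trust your own pilot. And infect stable transformants before claiming resistance, since a sensor can respond to overexpressed effectors without protecting the plant.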